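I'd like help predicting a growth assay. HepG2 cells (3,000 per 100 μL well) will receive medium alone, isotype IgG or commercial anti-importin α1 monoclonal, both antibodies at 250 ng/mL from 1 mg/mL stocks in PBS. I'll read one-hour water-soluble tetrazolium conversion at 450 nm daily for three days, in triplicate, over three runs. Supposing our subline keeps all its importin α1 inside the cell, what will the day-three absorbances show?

All three groups should give essentially the same day-three absorbance, with the anti-importin α1 wells at about 100% of the isotype and medium controls, within normal replicate scatter.

IgG does not cross an intact plasma membrane. The little that cells take up by pinocytosis stays in endosomes and is degraded or recycled, so it never meets the cytoplasmic and nuclear importin α1. With none on the surface or in the medium, the antibody has nothing to block, and nuclear import and growth carry on normally.

A preservative such as azide could in principle depress tetrazolium conversion, but your stocks are diluted 4,000-fold. Even 0.1% azide would fall to about 4 μM, too little to matter here.

HepG2 cells double roughly every one to two days, so 3,000 cells should become something like 8,000 to 20,000, normally still subconfluent and within the assay's range. Expect three overlapping curves, with blank-corrected absorbance rising steadily each day.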